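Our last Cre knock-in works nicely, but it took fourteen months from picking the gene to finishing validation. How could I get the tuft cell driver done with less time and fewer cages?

The biggest saving is to import a driver. Pou2f3-CreERT2 and Trpm5-IRES-Cre lines have been published, so check MGI, IMSR and the originating labs. I'd choose Pou2f3 for inducible work and Trpm5 for constitutive labeling. Both also target some taste cells, while Dclk1 and Chat drivers bring substantial neuronal expression. Allow about six months with live mice.

If neither suits, aim for nine or ten months this way:

1. Check your candidate in developmental and whole-body expression atlases, and in embryo RNA-seq stage by stage from oocyte through early post-implantation. Even a brief pulse can make constitutive Cre label the whole mouse, so use CreERT2 if it is expressed early.
2. Have the core target zygotes with CRISPR, reusing your proven cassette where possible. Order reporter females to be ready when the founders mature.
3. Sequence across the insertion and check copy number before breeding, keeping two or three founders.
4. Cross founders directly to homozygous Ai14, so one generation tests transmission and labeling. Reconfirm the allele in F1s because founders are often mosaic. Compare the first litter's blood and ear punches with Cre-negative littermates to catch widespread labeling early.
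5. Screen three F1s per founder at five to six weeks, since intestinal tuft cells are sparse before weaning. Score tomato against DCLK1 in both directions, including uninduced controls for CreERT2.
6. Expand only the best line while finishing the organ survey, and freeze sperm.

This should fit in eight to ten cages. For intestinal scoring, a week of 100 to 150 mM succinate in the drinking water expands ileal tuft cells.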